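Read hastily, extra acid in a stool culture fed digested food means that bacteria made it. But acid can arrive with the food, inexplicably surviving dialysis, and a water control contains none of that carryover. A blank corrects only for contributions that it reproduces.

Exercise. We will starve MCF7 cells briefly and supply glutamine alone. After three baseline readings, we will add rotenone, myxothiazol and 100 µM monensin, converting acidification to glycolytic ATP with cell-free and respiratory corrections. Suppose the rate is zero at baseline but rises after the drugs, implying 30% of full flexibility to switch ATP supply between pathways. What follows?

Solution. All acid above a blank is being attributed to one process, so anything the blank misses will inflate that process. Cell-free wells, like the water control, omit part of the sample, and the flexibility could be spurious. The cases differ in timing: a starting measurement catches food acids, whereas this background emerges only after the drugs.

No glycolytic reserve has been demonstrated. Sugar-free MCF7 cells under this treatment show an unexplained floor of about 15–18% of the glucose capacity, enough to yield such an index. Run glucose, glutamine-only and pyruvate-only wells on the same schedule. Report the glucose capacity G, each sugar-free value B, and B/G. Recalculate flexibility with and without B, and accept only conclusions that hold both ways.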